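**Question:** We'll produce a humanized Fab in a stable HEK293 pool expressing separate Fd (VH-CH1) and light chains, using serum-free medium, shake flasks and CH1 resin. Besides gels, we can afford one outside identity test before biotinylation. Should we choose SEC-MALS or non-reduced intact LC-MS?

**Best answer:** Many people would worry first about bovine antibodies, but your serum-free medium excludes that source. More relevant is that your building blocks weigh nearly the same. A coarse measurement pools lookalike species and flatters the intended one, much as fluorescent contaminants running with genomic DNA exaggerate its labeling on a gel. SEC-MALS would put both Fab and Fd–Fd near 50 kDa, so you could end up biotinylating plenty of nonbinding protein.

Choose LC-MS. With some humanized sequences, CHO cells release disulfide-linked heavy-chain homodimers that the chaperone BiP fails to retain, even while making light chain. The Fd version also resembles Fab on CH1 resin and gels. That is grounds for checking HEK293, though it predicts no rate. Ask for all three possible pair masses, and insist on unreduced material, because finding both chains after reduction doesn't exclude a mixture.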